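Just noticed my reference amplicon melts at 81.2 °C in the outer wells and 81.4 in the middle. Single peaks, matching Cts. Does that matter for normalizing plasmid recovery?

No, that doesn't matter, and you can normalize as planned. A 0.2 °C difference between the edge and the middle is within the normal temperature variation of a qPCR block, and single peaks that shift slightly with position are what you'd expect from the same product.

Your normalization uses the Cts, which are measured before the melt starts. Since those match, there's nothing to correct and no reason to drop the outer wells.

I'd only look again if a second peak appeared, the melt shifted by around a degree, or edge Cts began to differ consistently by more than about 0.3 cycles. For that last one, check the plate seal first, since outer wells are the most prone to evaporation.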